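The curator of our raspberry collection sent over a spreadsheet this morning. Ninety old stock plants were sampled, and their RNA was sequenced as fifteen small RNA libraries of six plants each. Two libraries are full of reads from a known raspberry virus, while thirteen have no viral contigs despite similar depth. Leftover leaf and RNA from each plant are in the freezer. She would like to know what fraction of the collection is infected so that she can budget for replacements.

A quick answer of "twelve plants at most" would clear seventy-eight plants that I have no grounds to clear. The sequencer sees what silencing produces, and an infected plant may produce very little. Six infected raspberries could sit behind any of those empty assemblies. Taking a sixth of a strong library's signal as my sensitivity would just assume that all the plants respond alike.

I will map everything against this virus and the others recorded locally, then run RT-PCR for each on all fifteen pools. The thirteen quiet ones are where the budget could change most. I need primers that fit our contigs, positive and negative controls, and sequenced amplicons to rule out raspberry products. Surprises get a fresh extraction.

Every pool that amplifies then gets six individual tests. I will give her positives over plants tested, with a binomial interval, and list RT-PCR-negative pools alongside so that she does not apply that fraction to all ninety.

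I have no dependable miss rate for raspberry, but comparing the two assays will give me an idea. For today, the number infected is undetermined.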